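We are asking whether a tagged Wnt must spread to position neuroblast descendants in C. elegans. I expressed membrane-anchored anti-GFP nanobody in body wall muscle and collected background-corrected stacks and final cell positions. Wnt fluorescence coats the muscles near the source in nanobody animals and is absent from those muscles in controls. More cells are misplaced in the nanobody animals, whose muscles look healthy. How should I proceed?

Nanobody experiments mislead when a compatible tag is taken as proof of capture and the trap actually holds nothing, as can happen with EGL-17::YPET. That calls for a sink made from the ligand's receptor. Your Wnt accumulates on muscle only when the nanobody is present, so capture is demonstrated and you can keep your trap.

Score positions blind at matched stages and compare the proportion misplaced. Quantify depletion in correctly positioned cells from both groups as usual. A reproducible excess of misplaced cells supports a requirement for Wnt spreading.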